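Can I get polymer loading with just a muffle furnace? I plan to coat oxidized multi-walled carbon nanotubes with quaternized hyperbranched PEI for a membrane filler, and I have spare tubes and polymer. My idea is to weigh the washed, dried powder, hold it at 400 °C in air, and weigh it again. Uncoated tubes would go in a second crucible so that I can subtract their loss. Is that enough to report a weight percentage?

Best answer: Send samples for nitrogen elemental analysis instead. Submit the washed, dried product, the starting tubes and the very polymer you used, because quaternization and counterions alter its nitrogen content. With N as nitrogen mass percentage, your estimate is:

Polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes)

Your second crucible only tells you how uncoated tubes behave. In thermogravimetry under oxygen at 5 °C/min, tubes with this non-covalent coating lose far more below 400 °C than their nitrogen-derived polymer content and the bare tubes' loss together explain. Probably some nanotube carbon burns with the coating, and a balance would count that as polymer. Whether this carries over to a furnace hold in air isn't established, but don't assume you are exempt.

If you want to use the furnace, test it first. Mix weighed dry tubes and polymer in water near your expected ratio, dry without washing, and run your procedure. A blank-corrected result clearly above the weighed fraction means it overstates loading. Unless it recovers that fraction, report the nitrogen estimate.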